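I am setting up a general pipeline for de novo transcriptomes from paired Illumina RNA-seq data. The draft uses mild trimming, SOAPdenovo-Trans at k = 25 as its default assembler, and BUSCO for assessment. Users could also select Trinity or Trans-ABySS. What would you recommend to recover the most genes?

Make read preparation depend on the assembler. Keep mild trimming for Trinity and Trans-ABySS, where it usually adds a little completeness. For SOAPdenovo-Trans at k = 25, it cuts BUSCO recovery to around half of what strict trimming delivers. That is firmly known for version 1.03 with 101-base paired reads from diploid and tetraploid blueberry, and you should not presume other data are exempt.

Have the SOAPdenovo-Trans branch run default Rcorrector, then Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30. Tell users to leave those values alone even when only a little over three quarters of the reads survive.

Anyone wanting mild trimming with another organism, version or k should assemble their corrected reads both ways, changing nothing else. They should choose strict if it finds clearly more BUSCO genes, and mild if it does at least as well with good recovery for the tissue. If both find few, they should change k or assembler.

Finally, offer k = 21 and multiple k-mers, since either can bring strictly filtered SOAPdenovo-Trans assemblies level with Trinity's completeness or beyond. Build that comparison into the pipeline.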